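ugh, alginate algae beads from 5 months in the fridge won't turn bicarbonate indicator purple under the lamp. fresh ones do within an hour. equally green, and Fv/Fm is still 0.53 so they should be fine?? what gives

Most likely the algae are photosynthesising too little to outpace respiration, if at all. Fv/Fm only reports potential photosystem II efficiency, and after long storage both that and the green colour can persist without measurable electron transport. Bacteria on old beads may also be adding CO2, or acidic storage liquid may be carrying over.

- Run a rapid light curve on old and fresh beads, if your fluorometer allows. No transport in the old ones means inactive, though not necessarily dead.
- Rinse the beads in indicator, then run equal numbers of old and fresh ones, lit and foil-wrapped, for several hours. Late purple means sluggish algae, while faster yellowing than fresh beads in darkness suggests bacteria.
- To try reviving them, give them growth medium at room temperature under gentle light, then retest after two or three days and again after a week or more.
- If they're still slow, make new ones, ideally within a couple of weeks of use. Keep a liquid culture going, as it lasts better than beads.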